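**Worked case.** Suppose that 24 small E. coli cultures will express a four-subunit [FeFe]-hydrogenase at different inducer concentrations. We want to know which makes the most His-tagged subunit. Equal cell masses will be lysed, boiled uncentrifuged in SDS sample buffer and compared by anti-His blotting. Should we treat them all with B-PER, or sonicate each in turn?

Uneven extraction might seem a danger, but no pellet is discarded, so all the protein reaches the sample buffer.

The plan does expose a many-part enzyme to a treatment chosen for convenience, and proteins can be recovered from such treatments without their function. B-PER can leave a hydrogenase of this kind almost inactive, for unknown reasons, which is why activity work calls for sonication with DTT and FMN.

That loss misleads only when the measurement depends on working enzyme. Here every sample is deliberately denatured, and the antibody detects the tag whether or not the complex was active beforehand. Use B-PER, process all 24 cultures together, load equal cell equivalents, and choose the condition with the strongest full-length band.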